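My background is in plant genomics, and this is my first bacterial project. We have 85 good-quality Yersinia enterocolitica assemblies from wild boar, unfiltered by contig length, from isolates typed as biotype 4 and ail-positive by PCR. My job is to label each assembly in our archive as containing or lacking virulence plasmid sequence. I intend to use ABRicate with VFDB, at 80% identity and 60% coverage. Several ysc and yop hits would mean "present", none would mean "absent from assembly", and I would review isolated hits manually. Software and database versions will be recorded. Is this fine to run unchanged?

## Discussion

The ysc and yop genes sit on the roughly 70 kb virulence plasmid, pYV, so I would first consider whether chromosomal sequence could pass for them. Y. enterocolitica does have chromosomal type III secretion genes, but the well-known Ysa system belongs to biotype 1B, and the chromosomal relatives in other lineages are too divergent for me to expect several ysc and yop matches at 80% nucleotide identity. The same goes for flagellar export genes. Your ail result concerns a chromosomal gene, so an ail-positive isolate with no plasmid hits would be no contradiction.

Next, could plasmid sequence be in an assembly and escape the search? These genes are highly conserved among pathogenic Yersinia and are represented in VFDB, so biotype 4 copies should clear your identity threshold comfortably. Repeats can break the plasmid into several contigs, and a split gene might miss the coverage cutoff. But there are dozens of targets, your assemblies are good, and you have kept the short contigs, so losing every hit that way is very unlikely. A remnant carrying only one or two genes would reach your manual review.

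The plasmid is also readily lost in culture, especially at 37 °C, which would matter if you were inferring what the bacteria carried inside the boar. Your label is "absent from assembly", however, and that remains accurate whether the plasmid was never there or disappeared before sequencing.

I am confident the method fits the question you are asking. Run it unchanged.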